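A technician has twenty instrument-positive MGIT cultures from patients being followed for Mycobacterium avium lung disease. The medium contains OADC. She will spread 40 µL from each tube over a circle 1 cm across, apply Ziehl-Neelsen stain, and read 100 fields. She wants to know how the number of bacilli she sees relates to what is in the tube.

Let C be the cell concentration and V the volume spread. If a fraction r survives rinsing, a fraction s of those stains visibly, and she examines a fraction f of the circle, the expected count is N = C × V × r × s × f.

Since V and f are fixed, a low count implies few cells only when r and s are high. Heat leaves r low even with albumin present, so N can reach zero in a positive culture.

Raising r requires albumin together with UV-C, which probably cross-links the protein, though that is unproven. OADC already supplies the albumin. She should therefore air-dry, heat at 65°C for 2 hours, and irradiate the uncovered smear before staining. For a dose of 2.1 J/cm² at 3.5 mW/cm², the time is 1,000 × 2.1 / 3.5 = 600 seconds. A closed cabinet's germicidal lamp requires at least 4 hours.

Because UV may lower s, she should compare several exposures with shielded controls and take the shortest that yields many well-stained bacilli.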